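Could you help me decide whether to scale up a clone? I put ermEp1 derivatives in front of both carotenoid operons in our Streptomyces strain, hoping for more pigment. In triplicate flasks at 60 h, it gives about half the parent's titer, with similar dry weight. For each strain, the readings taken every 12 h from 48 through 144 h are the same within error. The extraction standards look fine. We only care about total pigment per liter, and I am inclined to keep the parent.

A hasty verdict from one harvest can mistake a late producer for a poor one. That happens when ermEp1 derivatives delay production by roughly half a day and keep it going after the parent has stopped. Your readings, however, are flat from 48 through 144 h in both strains. Both had finished accumulating pigment before your comparison, so the 60 h result is fair and your reading of it is right.

Proceed with the usual analysis. Calculate the mean titer for each strain at 60 h, and report the engineered-to-parent ratio with a confidence interval. Use the three independent flasks as your replicates, since repeated samples from one flask are not independent cultures. Include the existing curves to show that the harvest lies on both plateaus.

Provided the gap is well beyond the variation between flasks, take the parent forward and keep your normal harvest time. Freeze the clone and record it as a lower producer in this medium. You do not need another cultivation to make this decision.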